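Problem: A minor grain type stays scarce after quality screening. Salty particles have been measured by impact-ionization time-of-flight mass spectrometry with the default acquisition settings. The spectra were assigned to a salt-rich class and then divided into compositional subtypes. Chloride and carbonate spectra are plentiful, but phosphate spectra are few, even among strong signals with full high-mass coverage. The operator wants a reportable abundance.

A spectrum triggered by an arriving ion contains neither that ion nor anything lighter. Salty particles usually lose Na⁺ this way, which can exclude phosphates from the salt-rich class while cluster peaks keep chlorides and carbonates in. High-mass screening cannot restore the missing line.

Diagnosis: Cross-tabulate subtype and trigger mode, and calculate the class's impact-triggered share, f. Finding all k phosphates in that mode has chance probability f^k. Use the binomial tail for a less complete split.

Remedy: Where the association is strong, count only impact-triggered spectra, both for the subtype (k) and for the class (N). Quote k/N with an exact binomial interval, and take subtype ratios from the same subset. Expect an increase of up to 1/f. Keep the unrestricted figure as a low estimate.

Limits: This explanation has little direct support, so verify it by deleting everything through Na⁺ from complete spectra and classifying them again. The remedy overcorrects if phosphates trigger on impact more readily, and it is unnecessary if subtypes are recognized equally well in both modes.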